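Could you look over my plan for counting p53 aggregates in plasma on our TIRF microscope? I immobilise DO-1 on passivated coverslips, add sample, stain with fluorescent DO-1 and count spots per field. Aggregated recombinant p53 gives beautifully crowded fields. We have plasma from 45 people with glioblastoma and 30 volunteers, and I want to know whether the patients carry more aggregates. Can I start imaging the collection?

Settle the staining antibody first. A spot needs only one DO-1 site to hold the protein down and another to bind the label. Normal p53 dimers and tetramers offer both, which is the probable reason this pairing reads high in healthy plasma. A microscope inherits that problem just as a bead assay does.

1. Keep your DO-1 surface and label some PAb240, which recognises a site buried until p53 unfolds.
2. Stain separate wells with each antibody, using at least ten patients and ten volunteers whose blood was handled identically. Include buffer blanks.
3. Compare spot counts by ROC analysis. Adopt the antibody that distinguishes the groups while leaving volunteers near the blank. Expect this to be PAb240, despite sparser fields. Your recombinant preparation cannot decide the matter, because it rewards DO-1 for brightness without testing plasma background.
4. Check that the difference survives normalisation to total protein, and test extreme samples for anti-mouse antibodies.
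5. Since unfolded monomers can also bind PAb240, compare super-resolved cluster sizes against denatured monomer before calling the spots aggregates.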